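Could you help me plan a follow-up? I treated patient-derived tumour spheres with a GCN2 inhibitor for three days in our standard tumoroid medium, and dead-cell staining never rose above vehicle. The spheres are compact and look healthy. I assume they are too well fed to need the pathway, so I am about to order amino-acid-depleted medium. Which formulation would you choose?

Before ordering, look for Y-27632 in your recipe. This survival supplement can hide killing by GCN2 inhibitors, and depleting amino acids would leave it in place. Compact spheres already have poorly fed centres in rich medium.

1. Form spheres for about three days, wash them, and run drug and vehicle both with and without Y-27632. Make sure removal alone preserves viability, size and compaction.
2. After 72 hours, score dead-cell signal in core and rim as integrated density − (object area × mean background), against the matching vehicle. Extra death confined to the supplement-free drug arm points to masking. Confirm apoptosis with cleaved PARP.
3. Genotype TP53, which apparently must be functional, and include responsive wild-type spheroids.
4. If nothing dies, test whether your compound prevents ATF4 induction during starvation. Use low glutamine only for exploration, because inhibition kills starved cells in some hands and protects them in others.

Support for masking is limited and labs' findings are mixed, so let this comparison decide for your cultures. Meanwhile, their sensitivity is undetermined.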